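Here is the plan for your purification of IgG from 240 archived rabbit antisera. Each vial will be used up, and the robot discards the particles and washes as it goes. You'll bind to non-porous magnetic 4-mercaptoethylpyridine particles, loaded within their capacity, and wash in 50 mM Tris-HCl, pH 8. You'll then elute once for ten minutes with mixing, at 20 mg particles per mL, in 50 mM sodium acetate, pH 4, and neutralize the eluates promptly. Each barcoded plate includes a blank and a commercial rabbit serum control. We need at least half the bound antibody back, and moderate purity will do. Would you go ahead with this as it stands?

The ligand binds IgG while uncharged and releases it when the pyridine, with a pKa near 4.8, and the antibody both become positive. Washing at pH 8 and eluting at pH 4 are therefore reasonable. Ten minutes of mild acid followed by neutralization should do little damage, and some albumin carryover is acceptable at moderate purity.

The eluent could drift upward in pH, but it contains about 42 mM acetic acid and 8 mM acetate. Assuming 100 µmol of ligand per gram, the particles consume at most 2 mM of protons, and 10% wash carryover consumes about 2 mM more. The pH would reach roughly 4.3, leaving about three quarters of the ligand charged if its pKa is unchanged on the surface. Buffering looks adequate.

Release is less certain, because a single batch elution can only reach equilibrium, whereas a column continually supplies fresh buffer. At a guessed capacity of 50 to 100 mg IgG per gram, 20 mg/mL of particles presents about 10 µM of binding sites. Recovering half then requires the dissociation constant to rise to around that concentration. If it starts near 1 µM, a hundredfold weakening returns about 90%, while a fivefold weakening returns only about a third at light loading. Which applies depends on ligand density and the underlying surface, and no recovery figure is given for these particles.

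The serum control would reveal poor yield only after that plate's antisera had been consumed and the particles holding their antibody discarded. The elution may well work, but the risk of irreversible loss is too great to start as written. First run the commercial serum alone through the exact programme, measuring IgG in the input, unbound fraction and eluate, and commit the archive once comfortably more than half of the bound antibody comes back.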